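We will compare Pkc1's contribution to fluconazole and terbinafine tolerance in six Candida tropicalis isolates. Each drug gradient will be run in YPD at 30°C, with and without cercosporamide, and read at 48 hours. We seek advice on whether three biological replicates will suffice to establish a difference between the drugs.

The replicate count assumes that one inhibitor is an equally fair test beside two different drugs. An inhibitor can, however, counteract one partner and spare another, and that bias recurs in every replicate.

In C. albicans, cercosporamide enhances fluconazole but can fail with terbinafine, although both target ergosterol synthesis. It reportedly even shields hypersensitive mutants from terbinafine, possibly through inactivation. If this carries over to C. tropicalis, which is only a suspicion, you would reproducibly and wrongly find that Pkc1 matters for fluconazole alone.

Before fixing the numbers, pilot each pairing. Look for improved growth when the inhibitor is added to inhibitory drug concentrations, and for rescue of a hypersensitive strain if you have one. Plan the terbinafine arm around staurosporine, which works in C. albicans, and include it with fluconazole too. Choose the highest dose leaving about 90% of growth, then estimate replication from that pilot's variability.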